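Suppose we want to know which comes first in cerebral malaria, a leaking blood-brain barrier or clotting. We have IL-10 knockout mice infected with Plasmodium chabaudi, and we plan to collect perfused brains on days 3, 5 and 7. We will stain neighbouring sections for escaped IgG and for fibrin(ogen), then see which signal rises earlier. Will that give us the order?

It could give you the wrong one. On day 3 these mice already have short-lived coagula travelling through their cortical vessels. You can see them in the living brain, yet perfused sections stain too weakly to call. Your slides could therefore put leakage first just by dating clotting late.

So watch the vessels. Inject fluorescent fibrinogen beforehand, anaesthetise the mouse, thin the skull, and record by two-photon microscopy for 15–45 minutes. Look for the first day when infected animals differ from uninfected ones. For our question, we will start recording on day 1.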